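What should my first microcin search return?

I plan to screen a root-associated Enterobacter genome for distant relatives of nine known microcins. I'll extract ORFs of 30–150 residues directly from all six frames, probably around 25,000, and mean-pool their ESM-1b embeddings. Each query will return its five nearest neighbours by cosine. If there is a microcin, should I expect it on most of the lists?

Best answer: The usual fear is that gene callers skip tiny genes, but your six-frame extraction bypasses them.

Look instead at the score, which keeps direction and drops size. Wherever size helps identify a match, dropping it lets strangers compete for the top places. That is a plausible but untested account of what can happen here: among 25,000 ORFs, a real microcin may reach none of your nine lists. All the queries share the metric, so their agreement could mislead you into calling the strain negative.

Rank by Manhattan distance, the sum of absolute coordinate differences, smallest first. Euclidean does about as well. Leave the vectors unnormalized, since Euclidean on unit vectors reproduces the cosine order. Not every lab sees this failure, so check that your known microcins retrieve one another within the top five against the full genome, ignoring self-matches. Then prioritize ORFs that rank first or second for several queries.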